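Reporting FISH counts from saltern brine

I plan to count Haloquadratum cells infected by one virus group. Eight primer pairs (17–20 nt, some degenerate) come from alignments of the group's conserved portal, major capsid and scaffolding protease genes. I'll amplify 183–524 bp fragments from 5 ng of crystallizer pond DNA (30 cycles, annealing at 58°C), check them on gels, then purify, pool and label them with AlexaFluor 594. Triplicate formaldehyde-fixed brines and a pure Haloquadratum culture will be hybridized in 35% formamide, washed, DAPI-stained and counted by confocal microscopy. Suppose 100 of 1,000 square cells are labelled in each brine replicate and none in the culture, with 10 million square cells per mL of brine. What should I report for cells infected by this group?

Report that about 10% of square Haloquadratum cells were detectably infected by this group, or about 1 million cells per mL of brine. With 3,000 cells counted, the 95% counting interval is roughly 9 to 11%.

Probes amplified from pond DNA could in principle include unrelated sequences. To inflate the count, however, those would need to carry both primer sites, match the expected band size, form a substantial part of the probe pool and find abundant targets inside square cells. That combination is unlikely with primers designed against this group's structural and assembly genes. The unlabelled pure culture also argues against binding to host DNA or nonspecific sticking, so the estimate stands.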